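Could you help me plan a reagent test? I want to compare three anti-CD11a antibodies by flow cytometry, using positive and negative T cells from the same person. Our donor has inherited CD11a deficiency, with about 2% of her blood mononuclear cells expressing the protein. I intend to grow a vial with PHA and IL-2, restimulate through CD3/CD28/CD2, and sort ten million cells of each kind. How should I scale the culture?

Scaling up is unlikely to help, because lines grown this way lack detectable surface LFA-1 even when the donor carries revertants. Deficient T cells expand normally, while natural revertants, on anecdotal evidence, fail to proliferate with PHA or CD3/CD28.

Confirm her positive population in uncultured cells, and try expanding it only if it divides in a five-day dye dilution assay. For your antibody comparison, grow the deficient line, repair *ITGAL* in a portion with CRISPR-Cas9 and a donor template, and sort and expand the positives. Use the unedited portion as your negative.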